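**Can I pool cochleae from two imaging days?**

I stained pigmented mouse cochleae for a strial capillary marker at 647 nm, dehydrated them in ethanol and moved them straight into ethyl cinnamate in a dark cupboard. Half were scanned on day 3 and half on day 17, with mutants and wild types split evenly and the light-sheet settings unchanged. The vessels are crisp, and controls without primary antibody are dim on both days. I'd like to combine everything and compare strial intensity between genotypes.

**Best answer:** Yes, pool them. A gap like that matters when cochleae sit in dibenzyl ether. After a week or two in that solvent, the stria gains nonspecific fluorescence at 647 and particularly 790 nm, which may be stronger than the stain, so such samples need imaging in their first week.

Yours went directly from ethanol into ethyl cinnamate, where signal and background hold steady for several weeks. Seventeen days falls within that span, and your controls agree. The extra pigment left by this medium is evidently not hiding your vessels either.

Proceed with the normal analysis. Outline the stria at equivalent cochlear positions while blind to genotype, measure its mean intensity, and subtract the strial value from that day's controls. Average the ears of each mouse so that the animal is your unit. Then compare genotypes, including imaging day as a blocking factor to absorb ordinary variation in the microscope, and report the difference with its confidence interval. There is no need to drop the later scans or clear a new set.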